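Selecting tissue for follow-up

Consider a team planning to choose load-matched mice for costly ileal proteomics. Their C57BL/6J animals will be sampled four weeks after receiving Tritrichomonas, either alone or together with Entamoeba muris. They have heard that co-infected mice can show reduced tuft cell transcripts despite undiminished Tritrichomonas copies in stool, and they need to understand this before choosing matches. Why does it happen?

Co-infection lowers the cecal burden, which the transcripts track, and stool fails to register the decline. Stool may undersample protists held in mucus, or its readings may just scatter more. The reduced population is in all likelihood the main reason for the weaker response, though diminished ileal succinate delivery or some tuft cell suppression could play a part.

Mice matched on stool can therefore carry different loads. Quantify Tritrichomonas in cecal contents by qPCR, rather than relying on succinate or ileal contents, and plot each animal's transcripts against it. Choose the matches by cecal copies.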